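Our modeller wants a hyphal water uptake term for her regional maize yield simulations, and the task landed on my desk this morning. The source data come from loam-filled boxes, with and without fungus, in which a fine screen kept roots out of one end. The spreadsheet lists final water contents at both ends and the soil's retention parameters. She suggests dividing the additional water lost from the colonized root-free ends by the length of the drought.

The control boxes have a screen running through drying loam, and her simulated fields have none. That interface can behave partly like an air gap, probably through shrinkage. Her model already moves water through continuous soil, so if hyphae only reconnect the two ends, her term would count that flow twice.

Retention parameters won't settle this. I need replicated, uninoculated 5 cm columns at box density, half screened at mid-height. After saturation they will dry from the top, with twice-daily weighings and tensiometers 1.25 cm above and below centre. If screened columns show steeper gradients at comparable flux, the screen obstructs flow.

Plotting lower against upper potential gives me two curves. Entering each box's root-end potential and converting back to moisture gives screened and unscreened expectations. Provided controls fit the screened one, only colonized drying beyond the unscreened one supports an uptake term. I must allow for replicate error, geometry and drying speed, and mark anything beyond sensor range.

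Bridging is still an inference from little evidence. Until the columns are run, I'll label her number apparatus-specific.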